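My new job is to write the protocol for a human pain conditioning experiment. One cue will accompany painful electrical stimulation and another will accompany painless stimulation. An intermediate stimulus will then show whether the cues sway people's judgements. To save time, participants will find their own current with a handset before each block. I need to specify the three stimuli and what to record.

Most people would first take the handset threshold and trim it slightly for testing. I should expect that to remain too painful. Imposed shocks mixed with painful ones can feel stronger by enough to cancel both a subthreshold target and a shorter train. Lost control, surprise and sensitization are all plausible, but the cause is unsettled, so I must size the correction locally.

My scale will span −50 to +50, with pain beginning at zero. Participants will tune five pulses to −5 at most, alongside a neutral cue. Painless, test and painful trials will start at one, three and seven pulses respectively.

Next I will pilot with shuffled computer delivery, seeking about 50% painful test reports across cues. An excess means trying two pulses or −10, then repiloting and lengthening the painful train if it stops hurting.

Repeated handset settings will carry the bias forward. I will record currents, ratings and painful proportions by block, and suspect overcorrection if currents and ratings climb together. My outcome will be the within-person cue difference for identical test stimuli.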